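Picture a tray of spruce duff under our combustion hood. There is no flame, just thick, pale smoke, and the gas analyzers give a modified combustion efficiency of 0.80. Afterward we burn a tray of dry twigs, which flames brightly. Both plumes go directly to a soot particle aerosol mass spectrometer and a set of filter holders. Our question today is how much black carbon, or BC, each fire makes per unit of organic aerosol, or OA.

Your answer depends mostly on which ions you call black carbon. This instrument heats particles with a 1064 nm laser, which probably chars some of the organic material. You then measure carbon that your own instrument made. In smoke like the duff's, C₅⁺ and heavier clusters can be roughly 90% of the cluster signal, so adding everything gives about ten times too much BC.

Begin by fitting all the clusters to C₂₅⁺ at high resolution, splitting m/z 60 into C₅⁺ and C₂H₄O₂⁺.

Now comes the part to remember. For both fires, keep just four ions, C₁⁺ to C₄⁺, at m/z 12, 24, 36 and 48. Why not the customary five? Because the fifth is the biggest piece of the excess. And no amount of careful fitting or laser-off subtraction will undo carbon made by the laser.

Organics also interfere at C₁⁺, so estimate it from C₃⁺ using your calibrant's ratio. Then write BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). The signals are nitrate-equivalent masses, RIE is the relative ionization efficiency for those four ions, and CE is collection efficiency. Divide by OA recorded during the same laser-on stretches, since the lower laser-off value would push your ratio up.

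Next, plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Be suspicious when it approaches 0.9 and C₅⁺ stands tall.

Finally, get thermal-optical elemental and organic carbon from your filters, subtracting the vapor collected on quartz behind Teflon. Calculate EC/(1.8 × OC), or use your own OA/OC in place of 1.8. For the twigs, BC/OA from either sum should come close. For the duff, only the short sum should. A single-particle soot photometer is a weaker referee, as its laser may char organics too.

Do make that check, because the evidence is thin and supports only the ratio, not absolute mass. And never carry this cutoff untested to fullerene-rich soot, where big clusters really belong to the sample.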